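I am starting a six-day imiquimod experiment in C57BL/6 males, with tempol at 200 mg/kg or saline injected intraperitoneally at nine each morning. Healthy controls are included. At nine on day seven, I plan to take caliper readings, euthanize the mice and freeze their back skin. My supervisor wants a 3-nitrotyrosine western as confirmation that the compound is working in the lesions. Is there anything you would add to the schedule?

Add an injection on day seven, after the caliper readings, and collect each mouse's skin 30 minutes later. Tempol lowers the nitrotyrosine signal quickly, but it climbs back to diseased levels within a day even when lesions improve, so your present schedule could miss the entire effect. Treat saline controls identically, match the time since cream application, stagger the injections and snap-freeze immediately. Check that disease raises the signal, then compare tempol with saline. Report the interval, since half an hour is a workable starting point and the true peak is unknown.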